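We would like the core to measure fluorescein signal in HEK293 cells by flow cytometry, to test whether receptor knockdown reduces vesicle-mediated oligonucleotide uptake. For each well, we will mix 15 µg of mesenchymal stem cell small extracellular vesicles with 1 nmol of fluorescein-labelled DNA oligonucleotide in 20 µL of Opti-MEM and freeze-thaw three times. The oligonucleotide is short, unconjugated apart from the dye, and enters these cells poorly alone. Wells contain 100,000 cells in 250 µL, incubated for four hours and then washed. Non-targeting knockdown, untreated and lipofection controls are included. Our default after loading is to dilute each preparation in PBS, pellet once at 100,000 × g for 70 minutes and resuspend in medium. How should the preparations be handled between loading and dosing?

The proposed spin is worthwhile only if free oligonucleotide would obscure the result and enough vesicle-associated label survives pelleting to be measured.

Free oligonucleotide will certainly be abundant. One nanomole in a well is about 4 µM, and most will remain outside the vesicles. However, it enters these cells poorly, has no lipid or targeting conjugate, and is washed off before cytometry. Some background is still likely at that concentration, but it can be measured.

Recovery is less secure, and nothing stated establishes it. Fifteen micrograms might contain 10¹⁰ to 10¹¹ vesicles, which at 100 nm diameter enclose roughly 0.03–0.3% of the loading volume. Passive loading would therefore trap a few picomoles at most. Any further cargo would be surface-associated and liable to come off on dilution in PBS. The spin then requires recovering a practically invisible pellet of freeze-thawed vesicles, with probable losses and aggregation. Cells will take up only a fraction of what remains, and fluorescein dims in acidic endosomes. The signal could easily approach autofluorescence, leaving no room to detect a reduction, while uneven recovery would vary the dose between wells. A bright lipofection control would reveal neither problem.

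Omitting the spin preserves the material and keeps the input equal. Carrying 20 µL of Opti-MEM into 250 µL should be harmless. The cost is that knockdown might also alter the small uptake of free oligonucleotide, which the listed controls cannot distinguish. A matched vesicle-free condition would resolve this, allowing a claim about vesicle-dependent uptake, though not about encapsulation. That is a more tractable problem than a signal lost before dosing.

I recommend omitting the PBS dilution and ultracentrifugation and adding each whole freeze-thawed mixture directly to its well. Include 1 nmol of identically freeze-thawed oligonucleotide without vesicles on both receptor-knockdown and non-targeting cells, and test whether knockdown reduces the signal above that background.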